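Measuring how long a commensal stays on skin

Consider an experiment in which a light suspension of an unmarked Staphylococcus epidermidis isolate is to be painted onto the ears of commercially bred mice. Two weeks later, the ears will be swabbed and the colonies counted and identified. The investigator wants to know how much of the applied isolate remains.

A colony of the right species need not descend from the applied culture. In purchased mice given a low nasal dose of the related S. aureus, cultures can yield another strain of the same multilocus sequence type while the inoculum is undetectable. Exclusion by a resident is the likely explanation. For skin work with S. epidermidis, this precedent is a reason to verify identity.

Swab every shipment before application, and freeze any isolates along with a sample of the suspension. Try excluding or separately housing cages that contain carriers. Because swabs can miss carriage, also keep sham-treated mice from that shipment in their own cages.

At the endpoint, pick 14 colonies at random per animal, which detects a 20% minority about 95% of the time. Compare their genomes with verified stock, the suspension, and any baseline or control isolates. The spa typing used for S. aureus does not apply to this species.

Credit the application only when the matching strain is absent from baseline cultures and controls, and report its burden as total colony-forming units multiplied by the matching fraction.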